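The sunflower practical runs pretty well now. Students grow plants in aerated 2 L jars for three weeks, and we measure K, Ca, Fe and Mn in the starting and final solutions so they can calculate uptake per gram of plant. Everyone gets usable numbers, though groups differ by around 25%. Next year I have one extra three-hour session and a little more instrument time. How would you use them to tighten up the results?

I'd use the session to analyze the plants and compare their contents with what left the solution. K and Ca should roughly agree, but Fe can precipitate, and anywhere from none to over half of the depleted Mn may be missing from the plants, possibly through precipitation or microbial oxidation. Those two figures are upper bounds on uptake even when groups agree, and no fixed discount will correct them.

1. Beforehand, dry rinsed shoots and roots separately at 65 °C, along with spare seedlings saved from day one. Weigh and grind them, then ash 0.5 g portions overnight at 500 °C.
2. In the first hour, have students dissolve the ash in 5 mL of 2 M HCl, dilute to 50 mL and filter. Without a furnace, have a technician prepare nitric acid digests.
3. In the second, measure all four elements alongside a blank and a reference leaf sample, diluting for K and Ca and adding lanthanum for flame AAS calcium. Include a rinse of each empty jar with dilute HCl and ascorbic acid to recover any deposits.
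4. In the third, build the budget, taking uptake as dry mass times concentration, less the seedlings' content. Root Fe and Mn may include surface coatings. Report any remainder as unaccounted for.

A 25% spread is unsurprising for student-grown plants. To trim it cheaply, match seedlings by size, log additions, use dry mass, and restore each jar to exactly 2 L with deionized water before final sampling. One shared solution measured by every group will show how much variation is analytical.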